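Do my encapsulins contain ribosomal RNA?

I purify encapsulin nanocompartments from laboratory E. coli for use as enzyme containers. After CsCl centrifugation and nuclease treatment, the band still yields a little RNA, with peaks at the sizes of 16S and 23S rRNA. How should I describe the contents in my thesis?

Best answer: Those peaks could appear without any encapsulin, since cellular RNA can travel through a purification and resist digestion. Check whether this happens in your bacteria. Purify an equal number of empty-vector cells alongside the producers, and draw the same gradient position even without a visible band. Digest and sequence both identically, preferably in triplicate. Only RNAs significantly enriched over that fraction, initially eightfold in counts per million, qualify as candidate contents. Compare rRNA amounts by RT-qPCR on equal volumes too. If they match, write that the rRNA is indistinguishable from background.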